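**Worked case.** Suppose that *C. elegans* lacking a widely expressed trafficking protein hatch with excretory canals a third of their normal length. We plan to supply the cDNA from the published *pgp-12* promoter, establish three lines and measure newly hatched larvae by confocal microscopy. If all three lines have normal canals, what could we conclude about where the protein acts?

The inference borrows a tool's reputation for selectivity. Such a reputation covers only the conditions surveyed, and elsewhere the intended target may get credit for other contributors. The dye QUMA-1, for example, picks out four-stranded RNA in human cells, yet much of its signal in fixed malaria parasites comes from DNA.

Our change of setting is one of age. We measure larvae, but their canals began growing in the embryo, when the supposedly excretory promoters *pgp-12* and *glt-3* also drive reporters in other tissues. Help from those tissues would be mistaken for cell autonomy, although the size of that risk is unknown.

Write that rescue is consistent with action in the excretory cell, without excluding other embryonic tissues. To go further, image the driver throughout embryogenesis and repeat the rescue using the 785 bp upstream of *T28H11.8*, whose activity is detected only in that cell. If you also deplete ZF1-tagged protein with ZIF-1, remember that native ZIF-1 destroys it in early somatic cells. Check tag-only animals without the driver, and use *zif-1(gk117)* if the protein is needed early.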